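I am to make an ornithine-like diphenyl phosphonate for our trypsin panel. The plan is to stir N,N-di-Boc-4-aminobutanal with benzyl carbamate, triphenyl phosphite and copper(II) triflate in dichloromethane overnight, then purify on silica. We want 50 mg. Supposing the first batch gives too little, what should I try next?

I notice that an acid-sensitive mask has to last all night beside an acidic catalyst. If such a mask slips, and the group beneath can reach a reactive centre in its own molecule, ring closure can consume the starting material. More catalyst or heat might only hasten that.

Here the Lewis acid may remove one Boc, letting nitrogen close onto the aldehyde. That explanation is unproven, but I should expect only 5–10%, and could waste weeks adjusting conditions.

The next longer chain suggests a way out. Double Boc protection fails for 5-aminopentanal too, at 5% or less, whereas 5-azidopentanal condenses in about 60–70%. I can't assume that figure for four carbons, and a smaller azide is a greater explosion hazard.

So I'll pilot 4-azidobutanal on a very small scale behind a shield, never distilling it, and washing out inorganic azide before any dichloromethane, acid or copper. Copper triflate in dichloromethane suits triphenyl phosphite, so I'll keep it, for 16 hours at room temperature. If the isolated yield improves, I'll release the amine with polymer-supported triphenylphosphine in THF, with water, for about 72 hours.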